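A collection step biases a comparison when it leaves behind more of the target in one group than in another.

Ethanol, used to dissolve the stain from bacterial films for measurement, can leave more dye in treated films than in controls. The readings are precise, yet a real increase in staining vanishes unless the leftover dye is extracted too.

In crabs, one molting hormone is concentrated in small parts of a storage organ. These tear away easily around the molt, so dissection can imitate hormone release. Little tissue is lost, but it holds most of the hormone.

**Worked case.**

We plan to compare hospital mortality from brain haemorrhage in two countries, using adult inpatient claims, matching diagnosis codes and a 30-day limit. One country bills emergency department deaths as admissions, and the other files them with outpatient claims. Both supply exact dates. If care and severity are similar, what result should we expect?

Inpatient claims are an extract of everyone who arrived. Like the dye, patients are left behind unequally, and like the torn tissue, those missing are rich in the target, since all died. We should suspect that the second country will appear safer. This is established for myocardial infarction, but its size for haemorrhage needs checking.

Matching diagnoses cannot align populations when billing decides whether an early death is an admission. Tabulate deaths by length of stay, looking for a day-zero deficit in the second country. Obtain its emergency deaths without admission that list haemorrhage first, and add them to both deaths and cases. The day-zero shares should then move closer. If those records are unobtainable, exclude all same-day stays, fatal or not, in both countries. Report standardised results before and after alignment.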